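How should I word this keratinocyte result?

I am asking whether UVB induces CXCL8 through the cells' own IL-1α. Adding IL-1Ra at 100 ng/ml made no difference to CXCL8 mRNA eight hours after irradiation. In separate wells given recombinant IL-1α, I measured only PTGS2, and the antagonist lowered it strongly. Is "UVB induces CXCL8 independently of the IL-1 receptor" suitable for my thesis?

Best answer: For now, write "CXCL8 was unchanged, but adequate blockade was not established." A sensitive gene can stay at its ceiling on residual signaling that barely supports another, so PTGS2 cannot vouch for CXCL8.

Measure CXCL8 across IL-1α dilutions down to no response, going below 1 pg/ml if necessary. Then find a nontoxic IL-1Ra concentration that nearly abolishes CXCL8 induction by a saturating IL-1α dose covering what irradiated cells might encounter. Repeat UVB with that control included. If the control is blocked and the UVB response is unchanged, your sentence holds for those conditions.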